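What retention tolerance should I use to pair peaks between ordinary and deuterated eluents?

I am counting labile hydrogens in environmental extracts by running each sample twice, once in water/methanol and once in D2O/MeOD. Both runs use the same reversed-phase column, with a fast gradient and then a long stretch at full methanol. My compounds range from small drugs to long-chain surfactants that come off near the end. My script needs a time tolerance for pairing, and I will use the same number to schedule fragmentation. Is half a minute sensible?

Best answer: Half a minute is reasonable for the gradient, but the methanol hold needs its own rule. There, both acquisition and pairing should run from about two minutes before the gradient ends until after the peak's normal time.

The reason is that long-tailed surfactants with one polar head can leave the column up to roughly 10 min sooner in deuterated eluents. They tend to bunch up as narrower peaks within about three minutes after the gradient finishes. Your script would call them missing, and the instrument would never fragment them.

Begin by labelling each peak with its structural class and as either "gradient" or "hold". Allow gradient peaks about ±0.4 min initially. Allow all hold peaks the long interval, since not all of them move.

Next, work out the masses. With n hydrogens on O, N or S, [M+D]⁺ is heavier than [M+H]⁺ by (n+1) × 1.00628, and [M−D]⁻ is heavier than [M−H]⁻ by (n−1) × 1.00628. Use an isolation width near 1 m/z, and check that an apparent single exchange is not carbon-13, which is just 0.0029 Da lighter. An inclusion list helps because signals are typically about halved and faint anions may disappear, although sharpened late peaks can be taller.

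Then run standards in both solvent systems, making sure some are late surfactants. A plot of one retention time against the other shows how far you can tighten each region. Do not skip this, because the mechanism is unknown, pKa arguments can point the wrong way, and experience is limited mostly to anionic surfactants on one column type.

Finally, verify each match through exact mass, related fragments and homologues that move consistently. A fragment may gain deuterium in the collision cell even if its precursor has none. Whenever a late peak lacks a partner, look back through the full-scan data before lengthening the method.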